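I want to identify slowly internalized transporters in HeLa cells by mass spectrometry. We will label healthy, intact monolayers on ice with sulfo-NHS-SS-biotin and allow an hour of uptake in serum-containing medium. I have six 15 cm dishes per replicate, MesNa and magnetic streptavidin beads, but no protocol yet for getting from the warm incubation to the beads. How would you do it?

People usually fear labeling the cytosol, but this charged reagent is largely excluded by cold, intact cells like yours. The harder matter is that you want a small minority of molecules carrying the same tag as the majority. The purity of such a preparation depends on how the leftovers compare with that minority, however impressive the percentage removed sounds.

A slow transporter might move 1% of its labeled copies inside. Strip 98% of the rest, and two thirds of what you capture is still surface protein. You would overstate its uptake about threefold, and might list others that never entered.

Since biotin that escapes MesNa can be mistaken for cargo, begin by measuring it. Experience is mixed, with some labs leaving about 2% on HeLa and others under 0.1%. Chill for ten minutes, then strip three times, for 10–20 minutes each in the cold and dark, with fresh 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA. Rinse, and quench with 5 mg/mL iodoacetamide for ten minutes. Compare warmed and never-warmed stripped cells with unstripped ones, remembering that your transporters may enter far more slowly than the average protein.

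If the remainder is significant, add 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes on ice, while membranes still shield the cargo. Verify that it silences the never-warmed cells and preserves internal staining. Wash five times, lyse in reductant-free RIPA and capture. Reserve dishes for a matching never-warmed preparation, and deduct its signal from every peptide.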